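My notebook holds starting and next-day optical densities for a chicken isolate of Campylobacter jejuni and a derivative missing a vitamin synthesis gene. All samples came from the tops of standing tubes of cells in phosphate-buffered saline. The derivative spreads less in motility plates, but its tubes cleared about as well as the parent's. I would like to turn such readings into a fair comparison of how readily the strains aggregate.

Cells leave the upper liquid as they clump and sink, so the percentage aggregated is A = 100 × (initial OD − later OD) / initial OD.

As a simple model, suppose they leave at rate k. Then A = 100 × (1 − exp(−kt)). Once kt is large, different rates all give nearly 100. Equal clearing therefore need not mean equal rates. You can influence k through the medium and choose t yourself.

In practice, Mueller-Hinton broth with 0.002% Tween-20 at 24 hours can separate strains that look identical in saline or plain broth. Weakened adhesion is a plausible but untested reason.

Suspend overnight plate growth in that medium at an OD600 of 1.0, using triplicate 5 mL glass tubes. Include independent clones and an aflagellate control. Measure the top 1 mL immediately, then after 24 and 48 undisturbed hours at room temperature. A deficit confined to 24 hours suggests slower aggregation.

The recipe's generality is uncertain, so compare and report all three media, and verify by complementation and flagellar counts.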